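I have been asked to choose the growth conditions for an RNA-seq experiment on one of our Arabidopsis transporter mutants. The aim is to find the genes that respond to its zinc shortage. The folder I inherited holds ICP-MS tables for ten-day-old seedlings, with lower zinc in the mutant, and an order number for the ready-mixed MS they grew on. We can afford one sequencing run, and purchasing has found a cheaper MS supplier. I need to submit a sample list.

I should establish the zinc difference on medium made from individual salts, with citrate as a separate treatment, before choosing any samples. Premixes can contain citrate, 50 µM in one product, though standard MS has none. It can lower iron and produce a genotype gap in zinc. Changing supplier could therefore remove the very shortage we are paying to study, even with both genotypes on one lot.

1. I will use, in mg per litre, ammonium nitrate 1650, potassium nitrate 1900, magnesium sulfate heptahydrate 370, monopotassium phosphate 170 and separately dissolved calcium chloride dihydrate 440.
2. My 1000× stocks will supply final amounts, in mg per litre, of boric acid 6.2, manganese sulfate monohydrate 16.9, zinc sulfate heptahydrate 8.6, potassium iodide 0.83, sodium molybdate dihydrate 0.25, and 0.025 each of copper sulfate pentahydrate and cobalt chloride hexahydrate. A 100× stock, kept dark, will supply ferrous sulfate heptahydrate 27.8 and disodium EDTA dihydrate 37.3.
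3. After checking other additives for citrate, I will split the batch, add 0, 50 or 100 µM citrate, adjust each to pH 5.7 with KOH, add agar and autoclave.
4. I will request the old premix's full composition, including stabilisers, and grow both genotypes on it and all three media.
5. I will harvest at least three pools of about 200 seedlings per combination on day 10, and again around day 13, since a gap can emerge with age without citrate.
6. For each metal, I will calculate mutant-to-control ratios, test the genotype-by-citrate interaction, and check whether matching the premix's citrate reproduces its result.

The evidence rests on one mutant in one laboratory, so ours may behave differently. If its ratio is stable, I will sequence from the baseline medium. If it depends on citrate, I will sequence both genotypes with and without citrate and call the phenotype conditional. Either way, I will report medium source and citrate concentration.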